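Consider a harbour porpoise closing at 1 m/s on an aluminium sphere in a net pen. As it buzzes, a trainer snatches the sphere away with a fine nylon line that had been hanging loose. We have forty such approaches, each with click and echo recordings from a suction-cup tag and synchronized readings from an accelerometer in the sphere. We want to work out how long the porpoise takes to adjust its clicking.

Begin with what reaches the animal. An echo delayed by τ gives range r = cτ/2, where c is sound speed. With approach speed u and target retreat speed v,

dr/dt = v − u.

Initially, the pull only straightens the line and swivels the sphere. The accelerometer responds, but v stays near zero, and a turned sphere reflects much as before. Later the sphere departs, and when v passes u, range traces the apex of a V.

If sensor onset precedes that apex by D, and the response follows it by L, timing from onset yields D + L. Both can be around 100 ms, doubling the estimate. Integration cannot reliably recover v, because tilting mixes gravity into the readings. Time zero must therefore come from r, which leads to these steps.

1. To display r, bandpass at 100–250 kHz and take the Hilbert envelope. Draw the segment following each click as a decibel column at that click's time, as wide as its inter-click interval.
2. A clear reversal requires v to exceed u quickly, so discard gradual or obscured turns.
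3. Put zero at the apex. Buzz clicks are about 2.5 ms apart, so missing by one hardly matters.
4. Since stronger pulls tend to hasten large responses, report gravity-free root-mean-square acceleration for the 500 ms following the first transient. The retained trials represent fast escapes.
5. Calculate the fraction of interval changes that are positive in 50 ms bins from −500 to +500 ms.
6. Intervals also change without a pull, so derive chance from 1,000 random trial pairings, transferring one trial's buzz-start-to-zero delay to the other's buzz. L is the first bin after zero above chance.

The argument infers that the early motion goes unnoticed. Measure D and verify that echo level and slope barely change during it. Also, v = u occurs after translation begins, so L may be understated. With rounded turns or responses at or before zero, additionally measure from the first slope change.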